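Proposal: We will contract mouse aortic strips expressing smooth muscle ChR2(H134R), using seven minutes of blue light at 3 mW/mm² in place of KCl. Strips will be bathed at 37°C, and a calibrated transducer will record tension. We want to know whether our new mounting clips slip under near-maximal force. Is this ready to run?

Review: An endpoint that can be reached in two ways misleads when it is used to judge one of them. Malaria parasites, for instance, disguise a drug's block of lipid synthesis by importing a substitute. Likewise, light this strong apparently sends calcium through ChR2, masking L-type channel block, and it raises cell pH. A blocker assay would need curves with and without nifedipine to find an intensity where contraction is fully blockable.

Both effects may well occur here, but you attribute nothing to any channel. A clip bears the same measured load wherever the calcium came from. Keep the bright light and proceed as written.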